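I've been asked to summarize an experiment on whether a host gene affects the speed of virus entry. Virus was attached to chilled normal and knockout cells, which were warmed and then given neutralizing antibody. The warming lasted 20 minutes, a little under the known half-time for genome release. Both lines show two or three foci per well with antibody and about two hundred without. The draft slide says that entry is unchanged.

Reporting "unchanged" would mistake nearly empty controls for evidence of no effect. Antibody escape can register long after genome release, even though uptake comes first, so 20 minutes was probably too early. I'll keep the antibody conditions fixed and sample normal cells at 0, 5, 10, 20, 30, 60, 120 and 240 minutes, continuing if counts still rise. Zero should be almost blank. Then I'll interpolate when foci with antibody reach half of those without, and compare both lines there, each against its own antibody-free wells.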